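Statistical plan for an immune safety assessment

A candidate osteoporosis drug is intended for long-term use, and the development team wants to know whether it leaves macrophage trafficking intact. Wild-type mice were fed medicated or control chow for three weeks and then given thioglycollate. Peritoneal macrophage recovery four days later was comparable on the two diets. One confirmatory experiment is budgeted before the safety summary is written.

Provoke macrophage exit and measure it over four hours. On day 4 of peritonitis, randomly assign mice on each diet to 1.25 µg intraperitoneal LPS or PBS, and collect absolute live macrophage counts when the four hours end. Repeating the original endpoint would settle little, because a drug present throughout could hinder cells on their way both in and out while leaving recovery unchanged.

For each diet, calculate retention as the geometric mean after LPS divided by that after PBS. Estimate Q, drug retention over control retention, with its confidence interval from the diet-by-challenge interaction on log counts. Confirm in a pilot that control counts clearly decline. For 80% power, allow about 32s²/(ln Q)² mice per arm, where s is the pilot standard deviation of natural-log counts.

Run transwells even if every count looks reassuring, using PBS-arm cells with and without MCP-1. The summary may describe trafficking as preserved under these conditions only when both assays satisfy equivalence limits fixed in advance. If they conflict, examine viability and LPS-induced cytokines, since the drug might alter survival or LPS sensing.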